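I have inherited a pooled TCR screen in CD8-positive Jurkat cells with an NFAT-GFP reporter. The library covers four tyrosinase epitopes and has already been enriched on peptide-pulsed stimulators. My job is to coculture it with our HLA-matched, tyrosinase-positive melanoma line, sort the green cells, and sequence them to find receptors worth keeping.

With one stimulator, I could lose every receptor against a poorly presented epitope while the others make the sort look successful. Scarce antigen may not trigger modest-avidity TCRs, and cell background may matter too. I will therefore sort in parallel against this line, a version overexpressing full-length tyrosinase, and an unrelated HLA-matched transfectant, each with an antigen-negative counterpart. I will count a miss only where another receptor against that epitope responds specifically. The precedent is narrow, coming from one hepatitis B epitope, so comparing these sorts will show whether it applies here.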